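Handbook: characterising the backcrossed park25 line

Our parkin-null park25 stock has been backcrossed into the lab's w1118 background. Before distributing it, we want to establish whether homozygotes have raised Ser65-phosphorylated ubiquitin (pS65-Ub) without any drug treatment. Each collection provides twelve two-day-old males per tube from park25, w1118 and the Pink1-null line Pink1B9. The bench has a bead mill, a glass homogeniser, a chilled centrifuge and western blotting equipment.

Extract the entire fly in detergent before discarding anything. Concentrating mitochondria is tempting, but it can make park25 look almost like w1118. The modification is mostly on bloated, disrupted muscle mitochondria, which probably fail to follow healthy ones into the usual 10,000 × g pellet. A good ATP5A band would not reveal the loss, since these organelles have little ATP5A.

1. Confirm that the collections are the same age, because older flies give more signal.
2. Chill RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS). Add protease and phosphatase inhibitors to preserve the target.
3. Drop all twelve males into 180 µL with 1.4 mm ceramic beads. This is the decisive step, as detergent extracts mitochondria whatever their size or condition.
4. Run the mill for 10 seconds, three times, with cooling between runs to limit heating. Stand the tubes on ice for 10 minutes to let membranes dissolve.
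5. Remove cuticle with 5 minutes at 21,000 × g, and move 90 µL of supernatant to a fresh tube.
6. Give that tube 10 minutes at 21,000 × g and recover 50 µL, leaving residual particles behind.
7. Immunoblot 30 µg in LDS sample buffer. Express pS65-Ub relative to the lane's total-protein stain to account for uneven loading.
8. Disregard bands that persist in Pink1B9, as they are nonspecific. Include w1118 fed 5 mM paraquat for three days to show that detection works.

Expect a strong park25 lane. Untreated w1118 should be nearly empty, although it holds traces below the blot's reach.

Whether fractionation loses the damaged organelles as heavy debris or as light fragments is unsettled. Anyone needing fractions should first run every pellet and supernatant from each line against total lysate, and proceed only if the genotype difference survives. Staining flight muscle checks the answer without any extraction.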